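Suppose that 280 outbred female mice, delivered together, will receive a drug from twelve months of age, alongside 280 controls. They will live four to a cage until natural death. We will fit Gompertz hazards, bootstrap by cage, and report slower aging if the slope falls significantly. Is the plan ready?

All its uncertainty is estimated inside one run. Such estimates miss anything that the whole run has in common. Chemists meet this when a calculation passes its internal diagnostics, yet another method gives the same molecular ring a different aromaticity label.

Here every resampled cage belongs to one cohort, so the slope will look too certain. A few extra early deaths among treated mice could pass for slower aging, probably because a higher fitted baseline forces a flatter slope.

The experiment can run, but its reporting rule must change. The split between slope and baseline can differ sharply between cohorts whose hazard ratios agree. Report the Cox hazard ratio and survival curves, give both parameters as descriptions of this cohort, and claim slower aging only after an independent cohort shows a similar slope reduction.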